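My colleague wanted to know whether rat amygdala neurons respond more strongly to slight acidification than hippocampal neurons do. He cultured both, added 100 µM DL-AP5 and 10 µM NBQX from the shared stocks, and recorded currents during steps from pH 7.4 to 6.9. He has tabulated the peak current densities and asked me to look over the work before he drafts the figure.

My main concern is the AP5. Half of that stock is the L-isomer, which shares glutamate's ability to potentiate acid-sensing ion channel 1a (ASIC1a) under mild acidosis. His amplitudes may be inflated. Using the same bath throughout does not guarantee cancellation, because the two populations may differ in channel composition and proton sensitivity.

He should repeat the recordings in 50 µM D-AP5 plus 10 µM NBQX, with over a minute between steps. Test solutions should agree within 0.02 pH units once the drugs are in, and ASIC blockade should eliminate the current.

Evidence for this interaction is sparse, and its size at his dose is uncertain. Alternating the old and new solutions on individual cells at pH 6.9 will show whether his table is usable. A check at pH 6.0 would falsely reassure him, because that peak is saturated.

Any follow-up on survival after oxygen-glucose deprivation will also need ASIC-inhibited groups. There, blockers with no direct action on the channel can still increase extracellular glutamate and aggravate ASIC-dependent injury.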